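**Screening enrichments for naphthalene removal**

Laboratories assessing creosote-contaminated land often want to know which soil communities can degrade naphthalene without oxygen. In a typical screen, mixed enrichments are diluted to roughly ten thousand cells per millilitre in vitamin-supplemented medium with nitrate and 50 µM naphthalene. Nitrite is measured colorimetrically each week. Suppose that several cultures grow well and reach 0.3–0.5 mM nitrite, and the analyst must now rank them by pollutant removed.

These readings cannot support a ranking, because even the highest may come from a culture that has removed nothing. Naphthalene supplies 48 electrons, which invites dividing nitrite by 24. Yet heavy dilution leaves few degraders, and other organisms can multiply and reduce nitrate well ahead of them, apparently on additives such as vitamins. This behaviour can occur in benzene enrichments. Its extent with naphthalene is uncertain and should be tested with controls.

Record the early rise simply as nitrate reduction, however dilute the additives seem. Measure naphthalene chromatographically in replicate bottles, including sets without inoculum, without naphthalene and without vitamins. Comparable nitrite without naphthalene points to other donors.

Next, graph nitrite formed against nitrate used. Degradation may begin only as nitrite slows and the slope drops below one, so check that bend against measured naphthalene loss. Assuming denitrification, total the electrons as 2 × nitrite formed + 5 × (nitrate used − nitrite formed). Compare the excess over naphthalene-free bottles with 48 per molecule removed, allowing for biomass.

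Rank the cultures by measured removal beyond that in uninoculated bottles.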